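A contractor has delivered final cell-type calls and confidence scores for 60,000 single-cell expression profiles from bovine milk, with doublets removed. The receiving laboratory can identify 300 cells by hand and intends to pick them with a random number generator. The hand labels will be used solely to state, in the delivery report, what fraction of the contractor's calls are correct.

Draw the 300 cells uniformly at random, as intended. When labels train a classifier, the most uncertain cells are preferable, and a band near the 75th uncertainty percentile tends to underperform random picks. These labels train nothing, so that concern does not arise.

Each captured cell received one call, either right or wrong. If a fraction a are right, each uniform draw is right with probability a. The correct count k therefore has expectation 300a, making â = k/300 unbiased, with standard error approximately √[â(1 − â)/300].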